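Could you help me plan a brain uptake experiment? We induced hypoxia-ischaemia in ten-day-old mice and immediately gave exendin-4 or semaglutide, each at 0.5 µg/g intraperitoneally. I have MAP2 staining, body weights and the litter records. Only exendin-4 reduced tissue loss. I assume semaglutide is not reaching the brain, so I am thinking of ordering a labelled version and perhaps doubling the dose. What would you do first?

Calling this poor uptake could mistake a side effect for inactivity, and doubling the dose could kill pups. At your dose, semaglutide can make injured neonates hypoglycaemic within half an hour and keep them so for at least a day, while exendin-4 spares them. That probably hides protection, although the evidence is limited. I would hold the order and do the following.

1. Measure blood glucose in injured pups given each drug or vehicle, at baseline, 30 minutes, 2 hours and 24 hours. This matters most.
2. Tally deaths per arm from your litter records.
3. If glucose drops, feed glucose at 2 mg/g, recheck, and give more as needed.
4. Run vehicle and single semaglutide injections of 0.5 and 0.25 µg/g, each with and without the supplement. Take temperatures after return to the dam, because cooling can inflate protection.

If the original dose plus glucose beats vehicle plus glucose, you have support for masking by hypoglycaemia. If glucose never drops, turn to exposure, timing and power. Brain cAMP at 30 minutes offers an indirect check of engagement.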